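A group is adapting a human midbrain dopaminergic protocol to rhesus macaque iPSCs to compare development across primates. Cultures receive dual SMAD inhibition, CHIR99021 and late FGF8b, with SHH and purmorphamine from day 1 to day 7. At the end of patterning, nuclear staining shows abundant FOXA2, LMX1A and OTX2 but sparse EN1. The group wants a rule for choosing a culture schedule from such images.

Start with what produces a count. A nucleus scores positive when its signal crosses a threshold. Once nearly all nuclei have crossed, that marker's percentage can reveal little about further changes in identity.

In human cultures, FOXA2, LMX1A and OTX2 reach this plateau before midbrain specification is complete. Let L be the fraction of all nuclei expressing LMX1A, and E the fraction of those also expressing EN1. The desired fraction is:

Y = L × E = EN1/LMX1A double-positive nuclei ÷ all nuclei.

With L near its ceiling, improvement must come mainly from E. Continued purmorphamine can raise E markedly while the three early percentages stay level. Widespread FOXA2 therefore cannot establish that Hedgehog stimulation has finished its work, and adjusting only WNT and FGF8 overlooks a possible cause of sparse EN1. Duration should be chosen using Y, as follows.

1. Give sister cultures 2 µM purmorphamine from day 1. Withdraw it on day 7 in one arm and maintain it throughout patterning in the other.
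2. Keep everything else identical, including SHH protein and fixation day. EN1 accumulates with age, so a later harvest could imitate a treatment effect.
3. Stain and calculate Y. Bulk RNA reflects both the number of expressing cells and expression per cell, so it cannot supply this fraction.
4. Repeat in at least three differentiations. Select the schedule with consistently higher Y and preserved FOXA2 and OTX2.
5. Verify OTX2 co-expression and low GBX2 and KROX20, because EN1 also labels anterior hindbrain.
6. With duration settled, optimize harvest day and any late CHIR increase separately.
7. Mature the cells and check that TH-positive neurons keep EN1 and FOXA2.

The human evidence is slim, and macaque timing may differ, which makes the paired cultures essential. Expect little benefit if an early WNT boost already makes E high.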